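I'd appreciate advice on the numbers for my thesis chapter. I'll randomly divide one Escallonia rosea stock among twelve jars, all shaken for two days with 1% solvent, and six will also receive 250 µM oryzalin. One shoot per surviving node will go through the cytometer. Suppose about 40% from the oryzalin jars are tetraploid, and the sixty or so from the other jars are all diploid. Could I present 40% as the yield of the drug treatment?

In that event, yes. A raw percentage misleads when an appreciable share of the polyploids would have appeared without the antimitotic. E. rosea can produce a few after shaking in solvent-containing medium, which matters most when the treated yield is small or the drug-free rate is unknown.

In your scenario, sixty shoots from the same randomized stock go through the same handling without oryzalin, and every one is diploid. By the rule of three, the approximate upper 95% limit on their polyploid rate is 3/60, or 5%. That doesn't show the rate to be zero, but 40% stands far above it and needs no meaningful correction.

Do the ordinary calculation. Divide tetraploid shoots by all shoots tested from the oryzalin jars, and give a confidence interval that reflects any variation among jars. List mixoploids separately, and state survival so that readers can work out the return per starting node. Put the count from the other six jars alongside, and present the 40% as your oryzalin yield.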